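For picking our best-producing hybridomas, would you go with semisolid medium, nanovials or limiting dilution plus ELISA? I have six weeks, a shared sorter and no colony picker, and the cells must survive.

I'd go with limiting dilution plus ELISA. It's gentle, fits six weeks and measures what you care about, which is antibody accumulating in the medium. If your line tolerates sorting, the shared sorter can improve it by placing one live cell in each well, using a 100 µm or larger nozzle at low pressure. I'd still seed a couple of plates by hand as insurance.

Freeze backup vials of the parents first. Then seed five to ten 96-well plates from log-phase cultures at about 0.5 cells per well, in 200 µL of medium with 15 to 20% serum and a hybridoma cloning supplement or conditioned medium. Check the wells over the first few days and mark those with a single colony.

Screen at days 10 to 14, using an antigen ELISA if specificity isn't established. Test two or three dilutions so the best wells don't all saturate. Move the top 20 or so into 24-well plates, and in week three seed them at equal density for a quantitative IgG ELISA after 48 to 72 hours. Correct for viable cell numbers, because the first screen partly rewards colony size. Freeze the best five immediately and subclone the top two or three, which leaves just enough time to rescreen and confirm that production holds.

Semisolid medium is the better choice if you're starting from a fresh fusion with many clones to separate. You can pick colonies by hand with a pipette under a microscope after 10 to 14 days, though you'll still need ELISA to rank them.

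Nanovials earn their place when high producers are rare, perhaps below 1%, and you need to screen many thousands of cells. Cells can grow out after sorting, but tuning the loading and deposition could take two of your six weeks. Unless someone nearby already runs them, I'd save them for a second attempt if the plates yield only mediocre producers.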